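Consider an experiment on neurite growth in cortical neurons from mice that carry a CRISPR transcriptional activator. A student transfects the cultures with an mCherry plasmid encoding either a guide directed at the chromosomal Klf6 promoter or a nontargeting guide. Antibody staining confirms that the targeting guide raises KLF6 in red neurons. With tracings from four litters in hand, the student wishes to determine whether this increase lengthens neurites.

The usual approach compares marked neurons with controls, and its weakness is assuming that the marker leaves the protein fully active. KLF6-2A-mCherry can break that assumption and lose most of its growth effect, although VP16-KLF7 tolerates the design. The remedy there is untagged KLF6, with one part separate reporter to four parts test plasmid. Here, however, KLF6 comes from its unaltered chromosomal gene and is linked to nothing. The usual comparison is therefore sound. The student should average red-cell lengths by condition within each litter and compare the paired means.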